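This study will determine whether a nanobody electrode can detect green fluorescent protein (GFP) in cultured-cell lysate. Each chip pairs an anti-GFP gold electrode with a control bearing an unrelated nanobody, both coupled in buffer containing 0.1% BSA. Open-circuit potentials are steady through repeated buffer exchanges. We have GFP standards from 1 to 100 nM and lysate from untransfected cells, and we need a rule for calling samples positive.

**Preparation.** All electrodes will spend the night in 10 nM lysozyme in 1× PBS at 4 °C. BSA alone can leave controls whose potential climbs after protein exposure, even when nothing stays bound. Buffer exchanges miss this, and subtraction converts it into apparent GFP response or cancels real response.

**Measurement.** After a PBS rinse and 15 minutes in blank sample buffer at room temperature, we will rinse and record baselines in 0.001× PBS. Each sample will incubate for 15 minutes at physiological ionic strength before an identical rinse and reading.

**Validation.** Because support comes from only one surface chemistry, spare conditioned and unconditioned controls will receive every standard and GFP-free lysate. Conditioned controls must remain within blank variability. Sensing electrodes must respond to GFP and will also be challenged with unrelated proteins. Positively charged lysozyme could associate with acidic GFP, so we will screen other dilute protein blockers if it interferes.

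**Analysis.** We will plot each electrode separately before subtracting. Positive samples must lie more than three standard deviations beyond the protein-exposed control mean, in the binding direction.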